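Does waiting longer always buy more signal? Gels containing bone precursor cells, mineralized in culture and implanted under mouse skin, can lose their mineral within about five weeks unless a bone-inducing protein is added. Possibly their retained growth factors act only briefly. A late scan finds nothing where an early one would have succeeded.

Monkey blood cells meeting inactivated virus release interferon quickly, and in some species soon stop. Staining detects only what is retained after secretion is blocked, so a delayed block undercounts responders. Both measurements depend on an activity that may already have ended.

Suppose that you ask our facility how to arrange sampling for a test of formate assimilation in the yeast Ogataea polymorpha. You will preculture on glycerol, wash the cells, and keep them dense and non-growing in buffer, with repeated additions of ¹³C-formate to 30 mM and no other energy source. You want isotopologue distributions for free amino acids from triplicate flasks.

We would first ask what keeps your signal there. Anything continually turned over persists only while production keeps up. Your label is the counterpart of the mineral or interferon, and assimilation is the activity that might fade, leaving you with a false negative. The implant's remedy, a sustaining supplement, transfers poorly, because a second energy source would change your question.

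In the related yeast Komagataella phaffii, resting cells on formate alone lose label from most of the free metabolites examined by 72 hours, even when refed. They probably starve, allowing unlabelled cell material to dilute the pools. For your species this is a suspicion, which a time course will settle.

Please send samples from 2, 24 and 72 hours, with matching unlabelled controls, treating 24 hours as the provisional main harvest. At each addition, calculate formate consumed per hour per unit of cell density. If that rate falls steeply, harvest immediately.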